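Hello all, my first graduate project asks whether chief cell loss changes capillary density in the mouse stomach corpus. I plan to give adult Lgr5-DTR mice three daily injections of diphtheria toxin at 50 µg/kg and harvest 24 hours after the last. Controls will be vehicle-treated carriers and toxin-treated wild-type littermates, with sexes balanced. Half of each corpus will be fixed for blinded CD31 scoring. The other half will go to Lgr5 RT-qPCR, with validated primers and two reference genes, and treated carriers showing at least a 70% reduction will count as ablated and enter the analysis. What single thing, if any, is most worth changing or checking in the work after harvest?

Your controls cover both the genotype and nonspecific toxin effects, and blinding protects the CD31 scoring. Validated primers and two reference genes should also give a sound measurement of Lgr5 RNA. The usual DTR knock-in disrupts one Lgr5 allele, but using your vehicle-treated carriers as the baseline deals with that.

The inclusion rule needs something more, namely that the fall in Lgr5 RNA tracks the fraction of chief cells lost. In the corpus, Lgr5 marks only a subset of chief cells, and the toxin receptor is driven by the same locus that you are measuring. The toxin should therefore preferentially kill the cells contributing most of the transcript. A mouse could lose well over 70% of its Lgr5 signal while keeping many chief cells that express little or none. It would pass as ablated, and unchanged capillaries would then look like evidence that chief cell loss has no effect.

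The error could also run the other way. Harvest comes three days after the first injection, so surviving or regenerating cells may have increased Lgr5 expression in response to injury, causing you to exclude a mouse with substantial loss. Labs have reported mixed results on that rebound, and I cannot say how large it would be, but better qPCR would fix neither problem. The RNA also comes from a different piece of tissue from the one in which you count vessels, and depletion may vary across the corpus.

The main risk is that the qPCR threshold misclassifies the very loss you want to study, so I would replace it with a direct chief cell count in the fixed half. Stain sections adjacent to those used for CD31 for gastric intrinsic factor, with GS-II to distinguish neck and metaplastic cells, and count chief cells per gland blind to group. Keep all treated carriers in the main comparison and report their measured depletion alongside capillary density.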